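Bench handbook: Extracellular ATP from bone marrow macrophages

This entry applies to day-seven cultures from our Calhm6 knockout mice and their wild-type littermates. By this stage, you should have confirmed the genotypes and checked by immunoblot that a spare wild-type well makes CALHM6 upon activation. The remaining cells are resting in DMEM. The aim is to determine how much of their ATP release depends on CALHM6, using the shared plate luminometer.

The familiar CALHM1 assay uses a short EDTA pulse, but this yields no detectable CALHM6-dependent release even when the protein is abundant. CALHM6 probably remains intracellular until activation recruits it, so collect ATP while activation proceeds.

1. Seed 150,000 resting cells per well in 48-well plates. Keep densities equal, because cell contact may matter.
2. Use DMEM with its normal calcium and magnesium, since chelation is unnecessary.
3. Add poly(I:C) to 50 µg/ml and LPS to 100 ng/ml to activate the cells. Include 1 mM ARL 67156 from the start to protect slowly released ATP.
4. Treat control wells of each genotype with ARL 67156 only, to establish background.
5. Incubate for three hours at 37°C. Never replace the medium, because it holds your signal.
6. Measure supernatant ATP by luciferase, using nanomolar standards in matching medium because the signal is small.
7. Calculate (stimulated − control) for wild type minus (stimulated − control) for knockout, which removes unrelated release.
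8. Check LDH and spiked ATP recovery to detect lysis and degradation.

These conditions have limited support and are not optimized, so check the timing in your cultures.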